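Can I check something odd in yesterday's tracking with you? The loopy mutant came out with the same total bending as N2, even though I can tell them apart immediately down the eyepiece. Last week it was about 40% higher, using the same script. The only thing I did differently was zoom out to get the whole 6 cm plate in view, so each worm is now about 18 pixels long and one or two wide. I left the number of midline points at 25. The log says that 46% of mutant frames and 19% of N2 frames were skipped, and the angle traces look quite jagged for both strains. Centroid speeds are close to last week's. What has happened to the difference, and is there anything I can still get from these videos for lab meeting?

The difference has almost certainly been lost in the measurement because of the zoom. With 25 points along 18 pixels, each segment is shorter than a pixel, so the angles mostly reflect pixel noise. Summing their absolute values gives both strains a large false bending score. Deep bends also merge into blobs that cannot be skeletonised, so the 46% of mutant frames skipped probably includes the loopiest postures.

For lab meeting, I would do the following, in order:

1. Look at about 20 skipped frames per strain. If they are mostly curled animals, the script has been discarding the phenotype.

2. Shrink last week's videos to 18 pixels per worm and rerun the script. If the 40% difference collapses in the same animals, you have confirmed the cause and have a useful slide.

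3. Use yesterday's centroids for speed, path curvature and distance covered. Check that they exist for the skipped frames, and if not, rerun with simple blob tracking. Smooth over about half a second before measuring direction.

4. Try five to seven points on a smoothed midline, or a simpler measure such as the width to length ratio of each blob, which also works on curled worms. Trust either only if it separates the strains in the shrunken videos. Fewer points will reduce noise, but won't recover midlines from blobs, and interpolating across the gaps would miss the deep bends.

5. If those fail, count deep bends or coils per minute by eye in about ten animals per strain, blind to genotype.

Present last week's result as your bending measurement and yesterday's as speed and track data. If you have a spare hour, record again at last week's zoom, ideally with around 100 pixels per worm, using a small food patch to keep the animals in view. Run a 30-second mutant clip through the script first to check that the traces are smooth and few frames are skipped.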